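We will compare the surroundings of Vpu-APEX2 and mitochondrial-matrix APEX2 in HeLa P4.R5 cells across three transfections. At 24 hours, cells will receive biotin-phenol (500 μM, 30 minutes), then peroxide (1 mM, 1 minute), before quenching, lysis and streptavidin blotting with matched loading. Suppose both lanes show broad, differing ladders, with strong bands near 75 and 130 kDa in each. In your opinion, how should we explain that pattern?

APEX labelling was developed in cultured mammalian cells, with the mitochondrial matrix as an early target. It relies on biotin-phenol reaching an active, haem-loaded enzyme, on little competing peroxidase activity, and on naturally biotinylated proteins being few enough to recognize. HeLa-derived cells fit these requirements well, and the proposed concentrations and times are standard.

Streptavidin does detect the cells' own biotin-dependent carboxylases. Pyruvate carboxylase runs near 130 kDa, while the alpha subunits of propionyl-CoA and methylcrotonyl-CoA carboxylases run near 75 kDa. These match the strong shared bands and would appear without any APEX2. However, this handful of proteins, together with acetyl-CoA carboxylase above 250 kDa, cannot account for broad ladders that differ between constructs.

Endogenous peroxidases could in principle generate a ladder, as might happen in myeloperoxidase-rich cells. To explain this result, their activity would have to rival overexpressed APEX2 during a one-minute pulse and also change its targets according to the construct. HeLa cells have little such activity, and their background should be similar in both lanes, so this explanation is unlikely.

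The pattern is best read as successful APEX2 labelling of different protein populations, superimposed on the usual endogenous carboxylase bands. The matrix enzyme labels proteins enclosed by the inner mitochondrial membrane, whereas Vpu-APEX2, assuming the usual cytoplasmic C-terminal tag, labels proteins on and near the cytosolic faces of the membranes through which Vpu traffics. The 75 and 130 kDa bands are not evidence of shared neighbours, and the ladders indicate proximity without establishing binding to Vpu. An untransfected or no-peroxide lane should retain those two bands while losing most of the ladder. Identifying the individual neighbours will require enrichment and mass spectrometry.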